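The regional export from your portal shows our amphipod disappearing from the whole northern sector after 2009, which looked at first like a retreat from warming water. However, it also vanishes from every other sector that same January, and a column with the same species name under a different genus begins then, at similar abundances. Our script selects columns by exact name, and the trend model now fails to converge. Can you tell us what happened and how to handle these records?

This is almost certainly a taxonomic renaming: the species was moved to another genus, and records from January 2010 were entered under the new name while the older ones kept the original. A retreat would not empty every sector in the same month. Your script sees only the old column, and the resulting run of zeros or blanks is probably what stops the model converging.

To confirm it, look up both names in the World Register of Marine Species (WoRMS). They should lead to the same accepted name and AphiaID. Check the author and year as well, since unrelated species can share an epithet. After a genus transfer these stay the same, although they usually gain parentheses.

If they match, combine the columns into one series, taking the old name through 2009 and the new one afterwards, and keep the originals for traceability. Check first for samples with positive values in both columns, and establish whether these are duplicates before adding anything. Treat zeros outside each name's period of use as placeholders, while keeping true zero counts and leaving unsampled months missing.

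If WoRMS shows a split or two distinct species, send us both names and your export details so that the identification history can be checked. Meanwhile, analyse the periods separately, or use a broader group that includes both.

Plot the merged series by sector and refit. There should be no consistent step at the join, and you can then test the northern retreat properly. If convergence still fails, look for sectors with almost no positive records and pool them with their neighbours.

For future exports, have the script select through a lookup of accepted AphiaIDs, which the R package worrms can supply. Run your whole species list through it now, because other taxa may have been renamed in the same update.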